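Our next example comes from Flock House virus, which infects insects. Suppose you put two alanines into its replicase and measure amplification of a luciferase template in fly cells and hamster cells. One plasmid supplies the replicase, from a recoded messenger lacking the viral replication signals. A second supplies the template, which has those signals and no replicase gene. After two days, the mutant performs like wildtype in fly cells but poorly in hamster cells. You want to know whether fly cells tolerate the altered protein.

Ask yourselves which molecule carries the mutation, and whether that molecule gets copied. When a replicase copies its own gene, an occasional error can restore the original sequence. The restored RNA may then outgrow the mutant within a few days, and a residue needed in both hosts appears dispensable in one. With that design, you must sequence RNA from the bright cells before interpreting anything.

Here, though, the alanines are encoded on a messenger that the replicase does not amplify. The cell keeps transcribing it from the plasmid. Errors certainly accumulate in the luciferase template, but that template has no replicase gene to repair. A better replicase therefore has no way to multiply its own coding sequence.

So we proceed with the ordinary comparison. Subtract the signal from an inactive polymerase, correct for transfection, and divide mutant by wildtype within each cell type. Check protein abundance, and make sure wildtype works well enough in both lines for a fair comparison. If the difference holds, you may conclude that fly cells tolerate this protein better in your assay.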